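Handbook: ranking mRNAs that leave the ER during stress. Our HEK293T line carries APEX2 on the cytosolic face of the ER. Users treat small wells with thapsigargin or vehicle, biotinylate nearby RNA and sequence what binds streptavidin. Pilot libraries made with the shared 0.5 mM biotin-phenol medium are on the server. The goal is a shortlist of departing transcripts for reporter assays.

1. Replace the shared medium with 5 mM biotin-aniline, applied for 30 minutes at 37°C. The 0.5 mM dose was developed for proteins and recovers little RNA, so a transcript can appear to depart through sampling noise.
2. Do not substitute 5 mM biotin-phenol. It captures substantially more distant RNA, which can mask real departures.
3. Add 1 mM hydrogen peroxide for 10 seconds. The probe alone barely affects viability, but the full reaction is toxic.
4. Stop labeling with three washes of 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extract RNA immediately, treat with DNase and capture on streptavidin.
5. Before the full experiment, compare 0.5 and 5 mM biotin-aniline by RT-qPCR, since 5 mM is not a proven optimum. Keep it if recovery of a secretory mRNA rises while its ratio to XIST recovery holds.
6. Label cytosolic APEX2 cells identically under both treatments, because the ER surface is open to the cytosol. Rank transcripts by lost enrichment over this reference, and confirm the leaders by single-molecule FISH.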